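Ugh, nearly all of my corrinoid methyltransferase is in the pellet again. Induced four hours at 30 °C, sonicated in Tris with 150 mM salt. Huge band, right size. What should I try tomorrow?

Try a colder, gentler induction first, since a huge insoluble band usually means the protein is being made faster than it can fold. Grow to OD 0.6, cool the culture to 16 to 18 °C before adding 0.05 to 0.1 mM IPTG, and leave it overnight.

The next suspect is missing cofactor, if your protein binds the corrinoid itself. E. coli can't make B12 from scratch, so add 5 to 10 µM hydroxocobalamin and keep the flask dark. Uptake is limited, so a negative result won't rule this out, and coexpressing the btuCEDFB uptake genes is the stronger fix. If yours is a radical SAM enzyme, get that plasmid now, add iron and cysteine, and lyse anaerobically.

Less likely, it's aggregating during lysis. Try 50 mM Tris at pH 8 with 300 to 500 mM NaCl, 10% glycerol and 1 mM TCEP, sonicating in short pulses on ice. Add lysozyme too, because unbroken cells can pass for inclusion bodies. If you have spare frozen cells, you can test this in the morning.

I'd set up four 25 mL cultures in the cold tomorrow, with 0.05 or 0.2 mM IPTG, each with and without hydroxocobalamin. Split each harvest between the old and new buffers and run matched total and soluble fractions. Judge by the amount of soluble protein, since even a modest band can give milligrams per litre. If it's His-tagged, a pink or brown nickel eluate is a handy hint of bound cofactor.

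If everything still pellets, move to an MBP or SUMO fusion, or coexpress GroEL/ES or its partner subunit if it has one. Freeze today's pellet as well, because refolding from urea with cobalamin present is a reasonable last resort.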